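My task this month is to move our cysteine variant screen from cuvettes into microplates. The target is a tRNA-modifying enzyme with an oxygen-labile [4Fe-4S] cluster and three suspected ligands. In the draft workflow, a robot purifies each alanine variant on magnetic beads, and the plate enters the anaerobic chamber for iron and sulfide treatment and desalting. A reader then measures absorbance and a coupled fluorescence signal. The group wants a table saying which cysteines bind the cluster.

Most people would set a cutoff, say a tenth of wild-type signal, and call anything below it a ligand. That could give me an empty table. After reconstitution, a variant missing one ligand can absorb almost normally and keep around two-thirds of its activity, whichever instrument reads it.

I will therefore add a read immediately after elution, using UV-transparent plates and equal time in air. For each blank-corrected well, I will divide A410/A280 by the wild-type ratio, then repeat the calculation after treatment and desalting. Wells that start low and recover deserve attention.

The layout also needs the three doubles and the triple. I will judge ligands by progressive loss across that series, with the treated triple as my provisional background control. Enzyme dilutions and kinetic reads should reveal whether the coupled signal flattens differences, and replicates must resolve a drop of about a third.

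I have little basis for knowing how common this tolerance is, so I will pilot one plate. Folding checks, EPR, and iron and sulfide assays will back up the final calls.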